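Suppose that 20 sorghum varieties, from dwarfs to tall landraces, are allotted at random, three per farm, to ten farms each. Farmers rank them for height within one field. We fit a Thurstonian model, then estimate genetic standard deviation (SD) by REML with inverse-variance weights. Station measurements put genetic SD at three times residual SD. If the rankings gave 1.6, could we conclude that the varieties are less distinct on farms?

Differences in fertility between farms need not trouble us, since each comparison is made within one field. Notice instead that the precision of each estimate depends on its value. Whenever the values farthest from the centre are the least certain, weighting by precision lets the middle speak for the whole collection, which then looks more uniform than it is.

Rankings reveal distance only through upsets. A landrace that nearly always stands tallest might lead by a little or by a great deal, so it receives a huge variance and almost no weight. So does the shortest dwarf. A ratio of 1.6 could therefore arise with no loss of distinctness, and we would be blaming the farms for an effect of the analysis.

The conclusion does not follow. With limited replication, this two-stage method tends to underestimate genetic SD once it reaches about twice residual SD. Roughly 30 farms per variety generally suffice below that ratio, but more than 100 may be needed above it. Simulate the ten-farm design at true ratios of two, three and four, convert the heights to ranks, and rerun both stages, recording failed fits and how often estimates fall as low as 1.6. Increase replication until the simulated bias is acceptable, and report only the height order until the real trial reaches that size.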